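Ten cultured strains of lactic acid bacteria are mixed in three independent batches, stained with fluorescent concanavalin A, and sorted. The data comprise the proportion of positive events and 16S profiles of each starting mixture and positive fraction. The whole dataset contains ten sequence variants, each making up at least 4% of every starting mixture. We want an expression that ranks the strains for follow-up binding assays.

Among N cells, a strain with input share u contributes Nu. If a proportion f sorts positive, and the strain's share there is p, then Nfp of its cells stained. Dividing gives its estimated binding probability, f × p / u.

This fails when sorting reveals a taxon undetected in the input. Such a taxon, if recurrent, would need an unscored place in culture tests, whatever its suspected origin. Here every variant has u of at least 0.04, so none is left out. Score all ten, average across batches, and assay the leaders.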